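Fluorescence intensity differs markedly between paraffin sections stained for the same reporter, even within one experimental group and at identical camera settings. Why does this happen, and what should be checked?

The likeliest cause is variation in fixation and antigen retrieval, which changes how much reporter the antibody can reach. Identical camera settings control only the last step. The quickest test is to cut fresh sections from a bright block and a dim block, mount them on the same slide, stain them together and image them in one session. If the difference disappears, suspect sectioning, storage, staining or imaging. If it persists, suspect the tissue or its processing.

Check these in roughly this order.

- Compare fixation records, including delay, duration and tissue size. Bright edges with a dim centre suggest poor fixative penetration. Standardise future samples, for example to 24 hours at 3 to 4 mm thick, and try longer or pH 9 retrieval for overfixed blocks.
- See whether brightness follows staining batch or rack position. Use fresh dewaxing reagents, consistent heating and cooling, and one antibody master mix, and never let sections dry.
- Check section thickness and age. Cut at one thickness, discard the first few sections, and stain promptly, since stored slides can lose antigenicity.
- Consider real expression differences from zygosity, mosaic recombination, silencing or anatomical level. Stain a stable endogenous protein on the same sections. If it dims along with the reporter, processing is the likelier cause. If it holds steady, check genotypes and induction records.
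- Check illumination, focus and bleaching by imaging a fluorescent reference slide each session and using the same mountant throughout.
- Examine reporter-negative and no-primary sections, because blood and lipofuscin can make some samples look falsely bright.

For the next run, randomise groups across batches and put a section from one reference block on every slide. Subtract local background, avoid saturated pixels and average several sections per animal. DAPI is a poor normaliser because it does not track epitope preservation.

If the variation remains, report the proportion of positive cells or positive area, which is usually more robust than intensity. To compare expression levels, use flow cytometry or western blotting on fresh tissue.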